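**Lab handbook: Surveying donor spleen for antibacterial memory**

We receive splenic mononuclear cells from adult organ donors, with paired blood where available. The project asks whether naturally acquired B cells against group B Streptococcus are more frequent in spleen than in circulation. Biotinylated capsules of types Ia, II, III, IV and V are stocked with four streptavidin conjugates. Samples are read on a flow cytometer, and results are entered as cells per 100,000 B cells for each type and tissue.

A hasty count would credit the donor with immune memory for cells that merely stick to sialic acid. All five capsules carry it, and some B cells apparently bind it through Siglecs. Dump channels, streptavidin decoys and double labelling leave these cells in the count, and any difference in their abundance could masquerade as a tissue effect.

1. **Allocate a unique colour pair to each type.** Four dyes provide six pairs, so the spare one measures background.
2. **Build each colour in its own tube.** Add streptavidin gradually to a 4:1 polysaccharide-to-streptavidin molar ratio. Fill free sites with 28 µM biotin, then clear aggregates at 2,500 × g for five minutes.
3. **Apply viability dye and Fc block in PBS for 20 minutes on ice.** This marks dead cells and limits antibody sticking. Wash with buffer (PBS, 0.5% BSA, 2 mM EDTA).
4. **Label surface markers for 20 minutes on ice, then wash.** These identify the B cells.
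5. **Pre-block with 10 µg/mL unlabelled anti-Siglec-9 in buffer.** This is the critical addition, because Siglec-9 recognises the capsules' α2,3 linkage. Conditions have not been optimised, so begin with 15–20 minutes on ice and no wash.
6. **Add probes for 30 minutes on ice, then wash.** Titrate around 2.5 µg/mL, and keep one aliquot probe-free to show baseline fluorescence.
7. **Score only cells with exactly the assigned two colours.** List broader binders separately, because discarding them could lose real cross-reactive cells.
8. **Test the block in both tissues.** Its evidence base is small, and no fixed correction applies. Against an unblocked aliquot, broad binders should fall and single-type cells should stay.
9. **Verify specificity.** Antiserum-coated beads should capture only the matching probe. Pre-incubation with unmodified capsule, starting at 100 µg/mL for 30 minutes, should suppress only its own population. Include a mismatched capsule to reveal competition for Siglecs.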